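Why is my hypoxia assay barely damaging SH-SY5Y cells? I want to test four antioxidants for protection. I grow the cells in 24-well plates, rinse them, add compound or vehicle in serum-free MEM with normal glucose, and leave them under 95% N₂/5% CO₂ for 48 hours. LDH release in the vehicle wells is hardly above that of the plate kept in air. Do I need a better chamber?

Most people would hunt for a leak and then lengthen the exposure. A leak check is sensible, but even a perfect chamber may do little to serum-starved neuroblastoma cells. Serum drives protein synthesis, which consumes a lot of ATP. Without it, the cells apparently economise enough to live on glycolysis.

Put 10% fetal calf serum back into the exposure medium. Equilibrate that medium with your gas for about 15 hours, then add it, with antioxidant or vehicle, to unstarved cells just before sealing the chamber.

Serum contains LDH, so include cell-free medium blanks and Triton-lysed maximum wells for each condition. Percent release is 100 × (sample − blank)/(maximum − blank).

The serum effect is known from one line, and results elsewhere are mixed: some non-neuronal tumour lines die more when serum is cut. First compare hypoxia and air, with and without serum, at 24, 48 and 72 hours, and choose clear but partial injury.

Use 5 µg/mL cycloheximide as your protection control. If an antioxidant works, check whether it too slows translation.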